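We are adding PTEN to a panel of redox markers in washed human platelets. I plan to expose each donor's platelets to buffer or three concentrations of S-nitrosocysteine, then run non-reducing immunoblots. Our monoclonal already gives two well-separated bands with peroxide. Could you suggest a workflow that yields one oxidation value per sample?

Use percent loss of reduced PTEN relative to each donor's buffer control. With this oxidant, PTEN may take a form your antibody largely misses, making the oxidized band's fraction misleadingly small even though peroxide behaves well.

Make three portions of every SDS lysate, after removing any free alkylator. Give them vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes in darkness at 25°C. Quench in non-reducing loading buffer containing 100 mM maleimide, and blot them side by side.

For the vehicle lanes, let R be reduced-band intensity over total-protein stain. Report 100 × (1 − R_exposed/R_buffer).

Before calling that oxidation, confirm that DTT brings exposed and control samples to the same level. A disulfide should respond to DTT and resist ascorbate, while an S-nitrosothiol should respond to both. Include a known S-nitrosothiol to show that the ascorbate is active.

The evidence comes from one antibody in rat smooth muscle, so platelets may differ. If your two bands always add up to the DTT signal, the conventional fraction is fine.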